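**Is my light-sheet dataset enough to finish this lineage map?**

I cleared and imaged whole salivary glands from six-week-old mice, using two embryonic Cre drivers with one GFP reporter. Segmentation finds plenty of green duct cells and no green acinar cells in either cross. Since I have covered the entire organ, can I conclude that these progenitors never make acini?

**Best answer:** First repeat one cross with a reporter differing in locus and promoter. Complete imaging cannot reveal descendants whose reporter is off.

For example, postnatal olfactory neurons can stay dark amid labelled neighbours in CAG-CAT-EGFP mice with either Wnt1-Cre or P0-Cre, although ROSA26-lacZ with P0-Cre labels some. Labs report differing outcomes, so test your glands.

Believe the negative only if a control Cre recombines your reporter at the same embryonic stage, and germline recombination labels virtually all six-week acinar cells after identical clearing and staining.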